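A treatment can wreck most of a specimen and spare the one piece I need to detect. Two things I've been reading make this point.

Collagenase chops collagen into fragments that routine mass spectrometry searches overlook. Nevertheless, collagen IV stays among the strongest signals from digested basement membranes, the sheets that support tissues, probably because its end domains resist the enzyme.

Likewise, the detergent Empigen strips loosely associated proteins from RNA. The exon junction complex clamps shut around the strand, however, so pulling on even an indirectly attached subunit still retrieves the RNA.

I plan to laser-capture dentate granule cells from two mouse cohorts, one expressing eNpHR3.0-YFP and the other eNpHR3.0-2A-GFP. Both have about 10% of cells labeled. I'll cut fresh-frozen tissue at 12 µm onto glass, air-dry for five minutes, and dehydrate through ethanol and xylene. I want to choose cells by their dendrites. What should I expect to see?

Everything depends on what remains after rough processing, and resistant or secured parts tend to remain. The directly fused YFP resembles the clamped subunit, probably held by its multipass membrane partner. The 2A leaves GFP soluble, like the proteins that wash off. If I judged both cohorts by the GFP, I'd wrongly decide that dehydration destroys fluorescence.

The analogies can't tell me whether YFP tolerates xylene, but it is known to. I expect the fusion to outline somata and dendrites, and the GFP to vanish. I'll pilot the fusion cohort unfixed, using 30 seconds each of 75%, 95% and 100% ethanol and a minute of xylene, then capture at 40× before it bleaches. For soma-only work, I'll test the other cohort with fresh embedding and sections kept frozen until rapid dehydration.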